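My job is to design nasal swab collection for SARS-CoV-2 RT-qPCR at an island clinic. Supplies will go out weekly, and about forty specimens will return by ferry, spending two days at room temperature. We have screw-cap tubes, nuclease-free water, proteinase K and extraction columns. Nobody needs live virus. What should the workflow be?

Collection and measurement are days apart, and components left together can keep acting on each other, so what arrives may differ from what left. Single ribosomes purified from certain bacteria contain pairs after dialysis, probably because they go on finding partners. That is assembly, whereas I'd expect breakdown: nasal RNases could cut viral RNA aboard the ferry, making light infections look absent.

So the swab should land in protease. Usefully, dilute proteinase K survives in plain water, and it preserves the RNA signal for three unrefrigerated days, probably by removing RNases. I'll send tubes holding 1 mL at 0.4 mg/mL and replace them fortnightly. They'll be heated still capped, half an hour each at 37°C and 75°C, before extraction. The evidence is thin, so I'll validate inactivation and paired patient swabs before reporting.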